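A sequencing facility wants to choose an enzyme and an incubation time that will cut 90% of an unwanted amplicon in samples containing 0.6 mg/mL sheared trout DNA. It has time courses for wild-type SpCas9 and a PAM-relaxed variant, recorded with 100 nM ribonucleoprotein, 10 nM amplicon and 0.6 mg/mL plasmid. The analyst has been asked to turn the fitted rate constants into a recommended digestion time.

Start with what a gel lane measures, the cleaved fraction Y of all target molecules. If a fraction A reacts with apparent rate constant k, then dY/dt = k(A − Y), so

Y = A(1 − exp(−kt)).

Setting Y to 0.9 gives

t90 = −ln(1 − 0.9/A)/k.

The familiar 2.3/k follows only when A is 1. If A is 0.9 or less, this phase never reaches the goal.

Both parameters depend on the surrounding DNA. Borrowing them from plasmid assumes that inhibition follows mass, as counts of PAMs and seed matches roughly do. But sheared genomic DNA also brings more diverse sequences and, for fragments of a few hundred base pairs at this dose, micromolar ends. The responsible feature is unknown, but wild-type A can sink to around 0.2 with k little below its plasmid value. A relaxed variant may cut nothing detectable. The calculation therefore needs new inputs.

1. Determine active enzyme from an equimolar cleavage endpoint.
2. Titrate trout DNA independently of plasmid, using 0, 0.01, 0.05, 0.2 and 0.6 mg/mL.
3. Add ribonucleoprotein to the premixed DNAs and sample from seconds to two hours.
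4. Fit A and k without endpoint normalization, which would force A toward 1. If a slow phase is clear, add A_slow(1 − exp(−k_slow·t)) and solve for t90 numerically.
5. Treat baseline traces as detection limits and move to a lower dose. Compare the enzymes where both work.
6. Confirm with another guide, and test for sequestration by looking for reduced target occupancy in a gel shift with inactive Cas9.
7. Recommend a time only at a trout DNA concentration where cleavage actually exceeds 90%, diluting samples accordingly.

The sizes above apply to sheared salmon sperm DNA and may differ for this preparation. The titration shows how much dilution the facility needs.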